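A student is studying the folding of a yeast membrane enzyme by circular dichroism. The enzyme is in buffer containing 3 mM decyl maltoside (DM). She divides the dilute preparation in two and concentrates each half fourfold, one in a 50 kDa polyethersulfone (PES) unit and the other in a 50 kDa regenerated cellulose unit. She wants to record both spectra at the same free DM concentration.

**Does the shared cutoff guarantee equal DM concentrations?**

No. Retention depends on the device and the starting concentration, and comparing micelle mass with the cutoff cannot predict it. DM generally passes 50 kDa PES almost freely, but tends to build up in the cellulose unit.

**How should she estimate each concentration?**

She should use final = initial × [1 + cf × (n − 1)], where n is four and cf is an empirical retention factor. For PES, cf is near zero, leaving about 3 mM. For cellulose, she should spin 3 mM buffer identically and calculate cf = (final − initial) / [(n − 1) × initial]. Since the evidence is limited, she should check PES too, confirming each time that retentate and filtrate account for the feed.

**How does she then match the samples?**

She tops up the weaker one with a stock volume of (target × sample volume − free amount present) / (stock concentration − target). Enzyme-bound DM stays behind in both units and counts only toward total detergent.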